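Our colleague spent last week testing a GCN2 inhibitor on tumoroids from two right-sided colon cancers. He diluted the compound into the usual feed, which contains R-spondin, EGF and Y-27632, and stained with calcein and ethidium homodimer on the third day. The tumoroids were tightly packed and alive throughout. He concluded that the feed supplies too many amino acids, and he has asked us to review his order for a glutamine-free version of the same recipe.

His new recipe would retain the first suspect, Y-27632, which can prevent this drug from killing core cells. He should rinse formed tumoroids and compare inhibitor against vehicle for 72 hours, both with and without the supplement. Drug-induced core death only after removal would reveal masking. Labs' experiences differ, so he needs that direct check. Ordinary feed will do, because dense cores already run short of nutrients, although TP53-deficient tumours may still survive. Removing glutamine is exploratory and could even make inhibition protective. To verify the compound, he should show that it stops starvation from inducing ATF4.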